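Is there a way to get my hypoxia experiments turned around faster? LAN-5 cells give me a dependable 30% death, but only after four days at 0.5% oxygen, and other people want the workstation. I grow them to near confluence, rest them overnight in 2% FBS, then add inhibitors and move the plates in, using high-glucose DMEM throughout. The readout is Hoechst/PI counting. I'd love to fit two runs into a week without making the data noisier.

Try subconfluent cells in 10% FBS without the overnight rest, and cut the glucose. Resting cells spend less ATP making protein, and 25 mM glucose sustains glycolysis for days. Serum has the opposite effect in some non-neuronal lines, so check yours.

- Pilot 0, 0.5, 1, 2.5 and 5.5 mM glucose in pyruvate-free DMEM with 2% or 10% dialysed FBS, reading at 24 and 48 h against matched normoxic wells. Choose a condition giving about 30% death with healthy controls.
- Equilibrate the medium in the workstation overnight, and rinse once to remove residual glucose.
- Fix cell number and volume, since both determine when glucose runs out. Fill edge wells with PBS and stain without washing.

A 48 h exposure fits Monday to Wednesday and Wednesday to Friday. If that's too variable, try 4 to 8 h of glucose-free hypoxia with overnight reoxygenation. Either way, recheck a known active inhibitor, because the death mechanism may shift.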